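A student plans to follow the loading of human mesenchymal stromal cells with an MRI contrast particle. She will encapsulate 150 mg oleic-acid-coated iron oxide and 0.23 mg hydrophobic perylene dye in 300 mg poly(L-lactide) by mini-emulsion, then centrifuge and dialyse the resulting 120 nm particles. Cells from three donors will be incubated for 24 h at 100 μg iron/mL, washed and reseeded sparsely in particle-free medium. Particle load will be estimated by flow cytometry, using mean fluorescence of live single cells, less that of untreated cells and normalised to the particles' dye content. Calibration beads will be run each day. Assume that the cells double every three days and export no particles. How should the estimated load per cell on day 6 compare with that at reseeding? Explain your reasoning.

With no export, the total number of particles in the culture stays constant while division shares them among more cells. Six days allows two doublings, so four times as many cells carry the original load. Unequal partitioning between daughters broadens the distribution but does not change its arithmetic mean, and sparse reseeding leaves room for the assumed growth.

The measurement follows dye, however, so the main question is whether the dye could leave the particles and be cleared while the iron stays behind. To mimic one extra doubling, half of the dye would have to disappear in six days. That is unlikely here. The dye is strongly hydrophobic, makes up less than 0.1% of the polymer mass, and is embedded in poly(L-lactide), which is glassy or semicrystalline at 37 °C and generally degrades over months. Centrifugation, dialysis and the loading incubation also give loosely held dye time to leave before the baseline is taken. Some transfer to cellular lipids is possible, but that dye would still be counted while it remained in the cell. Leakage should therefore cause at most a modest downward bias.

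Iron oxide can also absorb or quench some of the fluorescence. This would distort the comparison only if its extent changed appreciably over the six days. While the particles remain largely intact, it is a nearly constant factor that cancels in the ratio, as does the normalisation to dye content. Subtracting untreated cells removes autofluorescence, and the daily beads allow correction for instrument drift.

The estimated load per cell on day 6 should be about one quarter of that at reseeding, a fall of roughly 75%, provided the arithmetic mean is used. This decline reflects dilution by cell division, with the total particle load of the population unchanged.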